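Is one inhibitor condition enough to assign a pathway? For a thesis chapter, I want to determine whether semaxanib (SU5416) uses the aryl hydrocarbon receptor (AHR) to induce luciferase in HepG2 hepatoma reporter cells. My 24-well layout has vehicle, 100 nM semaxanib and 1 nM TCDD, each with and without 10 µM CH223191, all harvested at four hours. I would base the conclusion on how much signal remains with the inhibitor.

Your 100 nM SU5416 is what stands out. That dose can slip past CH223191 in four-hour hepatoma assays even when the TCDD control is inhibited, yet the response requires AHR. It's unclear whether the dose is saturating or the antagonist is ligand-selective. Experience differs between labs, so test blockade in your HepG2 cells and add viability wells. If it works without toxicity, use it. If it's weak, give AHR-deficient reporter cells, with and without restored receptor, 3 µM SU5416 or vehicle for 18 hours. Assign the pathway to AHR if induction requires the restored receptor.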